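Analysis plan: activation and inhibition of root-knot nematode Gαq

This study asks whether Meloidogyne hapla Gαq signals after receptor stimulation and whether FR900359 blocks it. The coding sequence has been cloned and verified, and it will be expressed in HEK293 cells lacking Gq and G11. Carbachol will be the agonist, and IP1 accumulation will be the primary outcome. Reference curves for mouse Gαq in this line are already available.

**Primary condition.** Gαq will be cotransfected with both the folding chaperone RIC-8A and the M3 receptor from the first experiment. Endogenous M3 supports mouse Gαq, but a nematode protein can give no detectable signal, even when one of these additions is supplied. Folding and coupling may each be limiting, although that explanation is unproven. Failure of either addition alone will therefore never justify dropping it.

**Transfection.** Each 10 cm dish of 2.8 million cells will receive 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine.

**Pilot comparisons.** The joint requirement rests on narrow evidence, and findings differ between laboratories, so we will test whether it holds here. Gαq alone, Gαq with RIC-8A and Gαq with M3 will run alongside the primary condition. All four will have matched controls lacking Gαq, with empty vector replacing omitted DNA. Mouse Gαq will confirm that the assay works, but cannot show that conditions suit the nematode protein.

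**Measurement.** At 48 hours, 50,000 cells per well in 384-well plates will receive a carbachol series reaching 100 µM, for 40 minutes at 37 °C in LiCl buffer.

**Decision rule.** We define response = stimulated IP1 concentration − unstimulated IP1 concentration. A condition passes only if its response increases with dose and exceeds its matched control across three independent transfections. If none passes, we will examine expression and localization before drawing any conclusion about activity.

**Inhibition.** FR900359 will be titrated in a passing condition. The carbachol dose will come from that condition's own curve, since the highest dose may not give the largest response.

**Confirmation and reporting.** Inhibition will be confirmed by calcium mobilization. Each assay will have its own reported potency and agonist dose. The estimates will not be pooled, because they can differ considerably.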